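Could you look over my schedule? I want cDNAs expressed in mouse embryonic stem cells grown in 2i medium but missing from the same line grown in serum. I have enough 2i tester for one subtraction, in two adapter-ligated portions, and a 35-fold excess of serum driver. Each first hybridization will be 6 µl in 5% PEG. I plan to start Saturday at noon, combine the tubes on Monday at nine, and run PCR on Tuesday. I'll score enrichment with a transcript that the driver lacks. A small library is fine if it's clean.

Keep the schedule, but add PEG on Monday to reach 15%. Saturday noon to Monday at nine is 45 hours. In suppression subtractive hybridization of embryonic stem cell cDNA, once the first step runs over roughly 18 hours, carrying on at 5% produces no library you can amplify. As written, your plan would spend your only tester and return nothing.

The reason is probably a shortage of unpaired strands by the time you combine the tubes. Strands bearing one adapter have to meet strands bearing the other to amplify well, and PEG accelerates annealing by crowding the DNA.

Here is what I would do.

1. Prepare 55% PEG stock beforehand. It is viscous, so pipette it slowly.
2. On Saturday, mix each tester portion with its 35-fold driver in 6 µl at 5% PEG. Denature, then anneal at your usual hybridization temperature. Leave the PEG at 5% for this stage.
3. On Monday, combine the two reactions. Do not melt them again.
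4. Straight away, add one volume of stock for every four volumes of pool. If you recover the full 12 µl, add 3 µl, which makes 15 µl at 15%. Recalculate if your volume differs, and mix thoroughly.
5. Let the mixture anneal for another 24 hours.
6. On Tuesday, dilute, fill in the ends and carry out your normal amplifications.
7. Measure your marker in the subtracted product and in unsubtracted tester to get its enrichment.

With this change, a 45-hour first step gives an amplifiable library, and the long wait works in your favor. For a transcript like your marker, which the driver lacks, the higher PEG improves enrichment by more than a factor of ten. You will still see a low level of shared cDNAs among the clones.

You could also stay at 5% and pool before about 18 hours, at the price of poorer enrichment. You want a clean library, so start on Saturday and have the stock ready for Monday.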